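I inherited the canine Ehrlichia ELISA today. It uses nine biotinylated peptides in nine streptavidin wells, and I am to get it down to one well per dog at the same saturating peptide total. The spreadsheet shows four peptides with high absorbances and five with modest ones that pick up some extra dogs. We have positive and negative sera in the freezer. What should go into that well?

My instinct is to use all nine, but those extra dogs were detected with a whole well devoted to their peptide. A pool will probably read below each dog's best well. Excess antigen is no reassurance, because the likely trouble is that an antibody's second arm cannot find a matching neighbor. Strong peptides should cost me only a few points of sensitivity, whereas relying on moderate ones could cost twenty or more.

I'll start with the four strong peptides, each at a quarter of the total. Small pools work in some labs and disappoint in others, so I need my own side-by-side plates with the same sera, conjugate and substrate. I must include weak dogs and those recognizing just one peptide.

After subtracting each serum's no-peptide background, I'll set each pool's cutoff from the negatives. Pooled signal divided by best single signal gives retention. If weak reactors keep half, any below twice the pool's cutoff are vulnerable.

A fifth peptide gets in only if it wins more dogs than it loses at equal specificity. Then I'll use fresh sera to compare the final pool with all nine wells and the best single peptide.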